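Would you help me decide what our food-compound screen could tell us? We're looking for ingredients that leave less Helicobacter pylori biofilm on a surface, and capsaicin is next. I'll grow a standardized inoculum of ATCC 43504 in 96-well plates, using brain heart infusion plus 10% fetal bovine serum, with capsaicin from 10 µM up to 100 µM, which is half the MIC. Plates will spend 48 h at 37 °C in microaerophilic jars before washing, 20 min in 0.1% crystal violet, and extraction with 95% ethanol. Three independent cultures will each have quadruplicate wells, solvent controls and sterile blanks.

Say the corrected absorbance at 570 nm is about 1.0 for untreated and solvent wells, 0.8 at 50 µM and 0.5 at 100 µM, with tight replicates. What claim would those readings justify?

Crystal violet stains the cells and matrix that remain attached after washing, so your readings measure how much biofilm is left on the plastic. The solvent wells match the untreated wells, which attributes the decrease to capsaicin, and the graded response across three independent cultures makes it convincing.

At half the MIC, capsaicin could slow growth, and having fewer bacteria could account for some or all of the lower staining. That would matter if you wanted to claim that it specifically interferes with adhesion or matrix production. Your screen, however, asks which ingredients leave less biofilm on a surface. A compound that achieves this by restraining growth meets that criterion just as one that blocks attachment does, and the stain measures the outcome you care about in either case. You do not need to separate those mechanisms to score the result.

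Relative to the solvent control, 0.8 represents a 20% reduction and 0.5 represents a 50% reduction. Because capsaicin is present from inoculation, these figures describe biofilm accumulating during exposure.

You would be justified in calling capsaicin a hit and stating that it reduced attached biofilm biomass of H. pylori ATCC 43504 in a concentration-dependent manner, by about 20% at 50 µM and 50% at 100 µM, over 48 hours under your culture conditions.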